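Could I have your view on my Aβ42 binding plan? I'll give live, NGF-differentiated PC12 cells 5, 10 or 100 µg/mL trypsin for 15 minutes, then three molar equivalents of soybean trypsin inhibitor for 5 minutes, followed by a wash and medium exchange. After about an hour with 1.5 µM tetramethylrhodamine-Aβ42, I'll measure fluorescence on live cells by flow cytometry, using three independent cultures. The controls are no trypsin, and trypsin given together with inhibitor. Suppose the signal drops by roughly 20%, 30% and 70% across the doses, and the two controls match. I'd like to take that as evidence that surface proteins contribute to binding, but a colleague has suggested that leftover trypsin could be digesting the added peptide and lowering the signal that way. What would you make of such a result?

I'll start with whether enough active trypsin could survive to do what your colleague suggests. Aβ42 has cleavage sites after Arg5, Lys16 and Lys28, so digestion could certainly separate the dye from the portion that binds. The top dose is roughly 4 µM trypsin, met by about 12 µM of an inhibitor with nanomolar or tighter affinity. That leaves well over 99.9% inhibited, and the wash and medium exchange then remove most of the complex. I would expect subnanomolar free enzyme at most, facing 1.5 µM peptide. As a rough estimate, that might cleave a few percent in an hour, whereas explaining a 70% drop would require destroying much of the peptide.

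I also find the simultaneous-addition control persuasive. Assuming it uses the top dose, it carries the same enzyme and inhibitor through the same washes, so carryover should lower its signal too. Yet it matches untreated cells. It doesn't perfectly reproduce active trypsin being taken up during the 15 minutes, but that small pool would have to escape the inhibitor, return to the medium and digest the bulk peptide, which seems very unlikely.

I also wonder whether trypsin might change the cells more generally, by rounding them or reducing uptake, since fluorescence after an hour can include internalized peptide. That could contribute at the highest dose, and comparable scatter and viability would be reassuring. Still, these are mild treatments, with even the top dose a fifth of the usual 0.05% passaging solution, so general damage is a poor explanation for a decline beginning at 5 µg/mL.

I would read the result as you do: trypsin-sensitive surface proteins contribute substantially to Aβ42 association with these cells, and leftover trypsin is not a credible explanation. It wouldn't identify a receptor or prove direct contact, and the remaining 30% could reflect lipids, resistant proteins or incomplete digestion.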